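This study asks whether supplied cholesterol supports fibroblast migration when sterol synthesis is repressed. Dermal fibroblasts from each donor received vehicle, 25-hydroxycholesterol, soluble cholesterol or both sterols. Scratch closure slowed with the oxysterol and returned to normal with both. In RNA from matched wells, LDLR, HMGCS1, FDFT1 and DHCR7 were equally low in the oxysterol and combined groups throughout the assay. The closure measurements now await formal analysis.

Analyse this as an ordinary add-back, comparing closure under both sterols with closure under oxysterol alone within each donor. Such a rescue becomes ambiguous when cholesterol also restores SREBP-2 target expression, because the inhibition itself may have been cancelled. In these cultures the targets remained repressed in the combined group, so that concern does not apply. We will report the mean paired difference with its confidence interval, and interpret the recovery as cholesterol probably bypassing the block in synthesis.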